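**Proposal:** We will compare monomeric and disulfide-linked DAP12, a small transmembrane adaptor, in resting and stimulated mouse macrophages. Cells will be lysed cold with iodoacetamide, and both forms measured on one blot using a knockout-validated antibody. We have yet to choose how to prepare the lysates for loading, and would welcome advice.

**Review:** Antibody specificity would ordinarily be my first question, but the knockout validation answers it.

The harder requirement is to disperse a membrane protein while keeping one of its attachments. Harsh preparation erases the attachment, whereas gentle preparation may strand protein outside the bands being measured. Simply omitting reductant could therefore undercount DAP12 monomer and exaggerate pairing.

I suspect this only because of the p75 receptor's C-terminal fragment, which can smear and lose monomer without reductant, probably by aggregating. For that protein, 1% β-mercaptoethanol, rather than the customary 5%, removes the smear and retains the transmembrane dimer. DAP12's disulfides lie outside the membrane and may break more readily.

Begin with reductant-free SDS buffer and image the entire lane, keeping that buffer if the bands are clean. Only if they smear, titrate β-mercaptoethanol from zero through 1%, with a 5% reference and gaps between conditions. If a dose sharpens the monomer without losing dimer, apply it with identical heating to both groups.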